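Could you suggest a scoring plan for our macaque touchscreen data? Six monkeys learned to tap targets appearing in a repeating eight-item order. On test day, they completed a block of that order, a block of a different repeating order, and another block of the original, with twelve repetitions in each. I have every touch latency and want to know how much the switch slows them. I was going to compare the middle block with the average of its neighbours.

That comparison probably understates the slowing. Adaptation can speed up the middle block within two or three repetitions, while readjustment slows the returning block and raises your baseline.

Plot each monkey's median correct latency per repetition. For initial cost, subtract the median at the end of block one from that of the first two switched repetitions. Separately, score adaptation as early minus late switched latency, and recovery as the decline after the original returns. Keep the first three returning repetitions out of any baseline. These timings come from limited human gaze evidence, so check your curves.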